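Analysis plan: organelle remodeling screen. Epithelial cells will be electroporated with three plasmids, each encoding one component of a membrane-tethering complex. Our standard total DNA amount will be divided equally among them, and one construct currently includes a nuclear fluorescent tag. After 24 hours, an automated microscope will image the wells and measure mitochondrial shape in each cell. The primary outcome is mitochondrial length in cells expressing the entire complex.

Three separate plasmids share one electroporation dose, yet only one is visible. Under these conditions, complete expressers may be as few as one in ten expressing cells, compared with about half after lipofection. Selecting on the existing tag would therefore mostly measure cells with an incomplete complex, whichever instrument reads it.

Each construct will instead carry a separable reporter that avoids the mitochondrial stain's channel. Wells given single plasmids will define bleed-through. Wells given each pair will define the cutoff for the absent reporter. The primary analysis will include only live, individually segmented cells exceeding all three cutoffs. Partial and negative cells will be analyzed separately, and both any-positive and all-positive fractions will be reported.

A pilot will compare the divided dose with a full dose of each plasmid for complete-cell yield, intensity and toxicity. Full doses may help in electroporation, although complete cells will probably remain a minority. Because these expectations derive from one cell line and unoptimized protocols, the pilot's all-positive fraction will determine how many fields we image.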